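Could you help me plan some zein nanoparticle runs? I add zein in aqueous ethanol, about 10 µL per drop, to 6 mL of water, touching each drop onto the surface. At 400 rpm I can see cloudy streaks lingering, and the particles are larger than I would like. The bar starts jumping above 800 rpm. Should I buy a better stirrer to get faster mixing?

Try raising the needle first. A fall of a few centimetres can cut mixing time roughly five- to eightfold, rivalling the three- to fivefold gain from doubled speed. Slow stirring can cancel that benefit, so test clamped heights of 0, 1.75 and 3.5 cm above the liquid at each of 200, 400 and 750 rpm. Film a drop of base neutralising acidified indicator at least four times per pairing, and compare times to 95% uniformity against their scatter. These gains may differ in your vessel. Check size, polydispersity and yield before choosing.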